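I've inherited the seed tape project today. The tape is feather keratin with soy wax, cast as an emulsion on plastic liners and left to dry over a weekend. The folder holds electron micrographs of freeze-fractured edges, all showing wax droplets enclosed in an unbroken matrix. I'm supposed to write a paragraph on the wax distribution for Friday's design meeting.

I should make a dyed batch and see its cross-section under a light microscope before writing "dispersed." A weekend gives wax plenty of time to move, and these pictures mostly show the shape of the break. They could look identical with wax concentrated along both sides.

I'll put Sudan III in the wax before homogenizing and keep the weekend drying, since hurrying it might change the structure. Sections go under differential interference contrast at around 200×, with plain keratin tape as my edge control. I'm looking for colored bands, and the liner side gets equal attention even if the spare emulsion creams upward. I'll also book electron microscopy of each face, several fields at 1000–2500×, to catch patchy crusts.

Bands would make this partly stratified tape with some dispersed wax. Evenly spread dye and matching surface findings would justify calling it dispersed. The evidence is too slim for me to predict which keratin will give.

For Friday, I can say that globules are present and no layers were resolved, but enrichment at either surface remains possible.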